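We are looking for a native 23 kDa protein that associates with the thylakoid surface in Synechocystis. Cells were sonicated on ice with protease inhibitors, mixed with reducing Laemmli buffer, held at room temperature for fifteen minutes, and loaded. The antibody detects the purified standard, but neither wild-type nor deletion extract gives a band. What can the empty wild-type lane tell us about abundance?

Start with how a band forms. Within the linear range, signal is approximately S = k × f × m. Here m is the mass of target in the aliquot, f is the fraction still detectable after sample preparation, and k describes transfer and antibody response. An empty lane means that this product fell below the detection threshold.

Boiling in SDS can push f toward zero, even for a small, globular protein on a membrane surface. A blank from boiled material therefore calls for an unheated comparison before any inference about m. These samples, however, never rose above room temperature. Heat loss cannot explain the blank, and the ordinary sensitivity analysis applies.

Spike a dilution series of purified protein into deletion extract, and prepare it exactly as before, so that k and f roughly match those of the native target. If the smallest visible spike has mass L and each lane contains total protein P, the target's mass fraction is below roughly L/P. Report it as not detected at that limit. To increase m, load a membrane fraction prepared under the same conditions.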